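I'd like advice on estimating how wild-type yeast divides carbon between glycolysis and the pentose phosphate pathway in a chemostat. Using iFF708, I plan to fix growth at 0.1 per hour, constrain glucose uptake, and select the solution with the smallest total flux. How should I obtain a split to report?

Test the split against notation first. Rescaling reactions changes their weights in total flux and can reroute this model's solution.

Give a few reactions in the two branches different coefficient multipliers between 0.01 and 100, and divide their bounds accordingly. Solve again, multiply the fluxes back, and compare each branch's range at the optimum.

If the ranges hold, report them as robust to those rescalings. If they move, minimize total turnover instead: split reversible reactions, then sum coefficient times flux over all production of intracellular metabolites. The multipliers cancel, so take that scale-independent range forward for comparison with labeling measurements.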